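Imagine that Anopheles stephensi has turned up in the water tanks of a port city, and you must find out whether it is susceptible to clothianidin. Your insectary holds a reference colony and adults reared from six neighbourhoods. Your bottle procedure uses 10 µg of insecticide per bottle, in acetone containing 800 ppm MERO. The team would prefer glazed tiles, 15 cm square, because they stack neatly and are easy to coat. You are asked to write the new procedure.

Most people would divide 10 µg by the bottle's 0.028 m² and coat the tiles at 0.357 mg/m². Unfortunately, that would leave nearly all your susceptible mosquitoes alive. Matching by area serves reasonably for pyrethroids or bendiocarb in plain acetone, but compounds that depend on the adjuvant MERO can need some 10 to 200 times more on tiles. The reason remains unknown.

Your biggest decision is how much MERO to use. Going from 800 to 2000 ppm makes clothianidin a few times more potent in bottles, but tens of times more potent on tiles. So begin at 2000 ppm, verify with MERO-only tiles that the mosquitoes tolerate it, and make every solution in that diluent. Even then, the bottle dose will be much too low.

Spread 1.125 ml per tile. Surface dose equals concentration times volume divided by area, so 1 mg/ml gives 50 mg/m². Start at 10 mg/ml and dilute fivefold seven times, covering 500 to about 0.006 mg/m². Allow one hour of drying, expose the reference colony for 30 minutes, and score at 24 hours. Look for half to die somewhere near 1 mg/m². That figure has a narrow basis, so let your own curve overrule it.

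Fill in doses around the transition. Because these coatings behave inconsistently, repeat with separately prepared batches and make sure mortality reaches a plateau near 100%. Take twice the LC99.9, the dose estimated to kill 99.9%, as your provisional discriminating dose. Divide by 50 for mg/ml, and lock in the MERO level, volume and timings.

Only then should you test the six neighbourhoods, with standard bottles alongside and reference mosquitoes in both formats. Surviving reference insects point to an assay fault, which topical dosing can help diagnose by bypassing the surface. No tile dose has been validated, so report resistance from the standard assay.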